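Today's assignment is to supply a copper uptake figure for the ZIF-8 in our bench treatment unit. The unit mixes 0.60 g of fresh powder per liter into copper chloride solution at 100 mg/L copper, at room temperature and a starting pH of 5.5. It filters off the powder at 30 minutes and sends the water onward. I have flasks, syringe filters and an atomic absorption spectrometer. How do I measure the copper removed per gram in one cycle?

Most people would mix for 30 minutes, filter and calculate uptake from the drop in concentration. Before doing the same, I should think about whether that answers the question.

An early reading causes trouble when it stands in for equilibrium. A framework that is unstable in copper solution, as ZIF-8 is, can capture the metal and release some during longer contact. That result varies from lab to lab, so for an equilibrium figure I would check with late samples. But our unit takes the solid out at 30 minutes, and powder that has been removed can't return copper to that water. The ordinary measurement is the right one.

1. I'll prepare three flasks with 250 mL of feed each, plus a fourth that gets no powder. The blank will show any losses to glass or filters.
2. I'll measure starting copper, C₀, and confirm that pH and temperature match the unit's.
3. I'll add 150 mg of ZIF-8 to each test flask and mix as the unit does, staggering the starts so that I can sample each on time.
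4. At 30 minutes I'll filter straight away, using the unit's pore size, and note the pH. Timing deserves the most care, because a sample left standing with powder has had a different contact time.
5. I'll acidify the filtrates, dilute them into the calibration range and measure the remaining copper, C₃₀. If the blank has lost copper, I'll resolve that before crediting removal to the powder.
6. I'll calculate q₃₀ = (C₀ − C₃₀) × 0.250 L / 0.150 g for each flask, with concentrations in mg/L, and take the mean and standard deviation.

I won't describe the result as an equilibrium capacity. I'll hand it over as "copper uptake at 30 minutes," with the dose and feed conditions, and use it as our per-cycle figure.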